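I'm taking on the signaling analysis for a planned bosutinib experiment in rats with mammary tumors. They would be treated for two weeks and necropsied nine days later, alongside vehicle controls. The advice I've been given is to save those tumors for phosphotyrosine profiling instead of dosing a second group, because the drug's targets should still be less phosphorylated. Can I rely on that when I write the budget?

No, not enough to commit the mass spectrometry money yet. The lasting decrease is known for three weeks of dasatinib in patient-derived, chemoresistant triple-negative breast xenografts in mice. There, Src family kinases, their substrates, DDR1 and ephrin receptors are still less phosphorylated one to three weeks later, even where tumors regrow. That is good reason not to write off my tissue on the strength of a plasma half-life. But I'm changing the inhibitor, the schedule and the tumor, so I need a cheap pilot.

I'll flash-freeze every tumor and note its size and time off drug. Then I'll run a few treated lysates next to size-matched vehicle lysates, probing for Src's activation site (Y419 in human numbering), total Src, and phosphorylated and total p130Cas.

The budget will follow the blot. Should total protein sink along with the phospho signal, I'll pay to examine abundance and cell makeup first. Should nothing move, I'll request rats to sample within hours of dosing. Should the phospho-to-total ratios come down, I'll send the saved tumors for profiling.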